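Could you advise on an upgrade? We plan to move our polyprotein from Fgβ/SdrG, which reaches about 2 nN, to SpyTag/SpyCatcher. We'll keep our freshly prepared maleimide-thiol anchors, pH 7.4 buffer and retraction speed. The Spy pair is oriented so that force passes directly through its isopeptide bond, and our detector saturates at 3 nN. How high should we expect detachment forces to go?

Most people would worry about the Spy pair peeling apart, but your geometry puts the load on its covalent bond.

I would look instead at what happens to the supporting links between pulls. At present they survive and are used again, and afterwards each will get a single trial. Any strength that a component acquires through use disappears from the measurement when it is always tested new.

Your anchors seem to be components of that kind, so I expect your maximum to fall below 2 nN. Stiffer cantilevers would be wasted money, and you might mistake the low forces for a bad protein preparation.

A fresh maleimide-thiol adduct has a closed ring and is relatively weak. Reversible pulls probably strengthen it by driving ring-opening hydrolysis, for which a covalent tether's only pull leaves little opportunity. The evidence is thin and gives no general size for the drop. Keep your cantilevers and detector range, and run a pilot with both handles. Compare medians and upper percentiles of fingerprinted single tethers at matched loading rates. If peak force is your reason for upgrading, stay with Fgβ/SdrG.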